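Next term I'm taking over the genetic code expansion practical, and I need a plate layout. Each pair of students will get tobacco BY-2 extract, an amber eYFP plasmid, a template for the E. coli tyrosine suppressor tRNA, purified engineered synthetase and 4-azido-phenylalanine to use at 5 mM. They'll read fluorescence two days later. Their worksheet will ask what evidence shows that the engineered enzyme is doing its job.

The textbook layout is one well with the analogue and one without, but here it would reward a wrong inference. BY-2 extract reads through the amber codon when given just this tRNA and analogue. A pair who forgot to pipette the enzyme could still get one bright well and one dark well, and write that their synthetase worked.

So each pair needs five conditions, in replicate: the complete mix (C), the mix with enzyme buffer replacing synthetase (H), the mix without analogue, amber-free eYFP (R), and a template-free blank to subtract from the rest.

I'll have them calculate C/R as total suppression and (C − H)/R as the gain from adding enzyme. Pooling the class's values will show whether that gain is reproducible. If C and H match, the model answer will be that activity has not been demonstrated and that the next experiment is a synthetase titration from zero.

Full marks will go to students who base their verdict on the two conditions that differ only in the enzyme.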